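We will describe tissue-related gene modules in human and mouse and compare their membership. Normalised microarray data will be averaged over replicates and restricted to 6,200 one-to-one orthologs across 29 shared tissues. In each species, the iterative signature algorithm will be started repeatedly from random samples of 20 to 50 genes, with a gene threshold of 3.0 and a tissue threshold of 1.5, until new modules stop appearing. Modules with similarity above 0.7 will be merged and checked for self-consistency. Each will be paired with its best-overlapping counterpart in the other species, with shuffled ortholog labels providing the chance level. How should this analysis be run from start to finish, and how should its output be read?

Your algorithm responds to genes that rise or fall together in a subset of tissues, and the overlap score measures whether the same orthologs do so in both species. Without shared organisation, each species could still yield modules, but their best matches would be no better than shuffled ones.

Choosing the best of many partners does inflate overlap. However, two random 40-gene modules from 6,200 share only about 0.26 genes, and the best of dozens will share roughly two. Your shuffle accounts for this provided you repeat the partner search each time.

Probe differences and the hard gene threshold could also hide agreement, since a gene scoring 3.1 in human and 2.9 in mouse appears species-specific. This will trim module edges, but is unlikely to erase strong liver, muscle or testis cores. You can recognise such cases from their continuous scores.

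The plan is sound for describing and comparing modules. Average the log-scale replicates, align orthologs and tissues, and prepare the gene-standardised and tissue-standardised matrices separately for each species. Iterate each seed to convergence at 3.0 and 1.5, adding seeds until the count of distinct modules plateaus. Merge above 0.7 using one stated similarity measure, then iterate the merged modules again and retain those that remain stable. Find best partners in both directions, and repeat that matching over about 1,000 label shuffles.

Report each pair's sizes, shared genes, Jaccard overlap, tissues and false-discovery-adjusted permutation P value. Expect partial overlap well above chance for strongly specialised tissues, and weaker matches elsewhere. Significant overlap in corresponding tissues indicates a conserved expression programme, while several modules matching one may reflect splitting at these thresholds. An unmatched module means no counterpart was recovered, so inspect its orthologs' expression before calling it divergent.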